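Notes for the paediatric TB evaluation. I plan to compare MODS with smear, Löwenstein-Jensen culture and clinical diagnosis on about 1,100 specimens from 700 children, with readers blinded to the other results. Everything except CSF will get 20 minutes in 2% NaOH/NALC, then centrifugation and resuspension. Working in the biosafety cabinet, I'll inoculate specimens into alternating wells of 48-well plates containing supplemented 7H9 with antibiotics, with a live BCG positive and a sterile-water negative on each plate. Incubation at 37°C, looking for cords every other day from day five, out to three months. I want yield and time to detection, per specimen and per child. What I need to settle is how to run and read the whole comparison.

I'll run it as a paired comparison, scoring cords as MODS-positive and confirming isolates by routine identification. Yield will be reported per specimen and per child, with any positive specimen making that child positive. I'll compare methods per child with McNemar's test, allow for clustering per specimen, and report detection within clinical categories assigned without culture results. Time to detection will be median days from inoculation, paired where both cultures grow. Overgrown cultures get their own tally.

Pairing and blinding make the comparison fair, and clinical categories are needed because culture misses much childhood TB. MODS should beat smear on yield and take roughly one to two weeks, against three to five for Löwenstein-Jensen.

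Could BCG or a neighbouring specimen seed other wells? Mycobacteria are non-motile, so that takes a splash, aerosol or pipetting error. With alternate wells empty, fresh tips and plates read sealed, it should be too rare to change the comparison. The water wells monitor it, and any plate whose negative grows is void. The shared-plate layout stays.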